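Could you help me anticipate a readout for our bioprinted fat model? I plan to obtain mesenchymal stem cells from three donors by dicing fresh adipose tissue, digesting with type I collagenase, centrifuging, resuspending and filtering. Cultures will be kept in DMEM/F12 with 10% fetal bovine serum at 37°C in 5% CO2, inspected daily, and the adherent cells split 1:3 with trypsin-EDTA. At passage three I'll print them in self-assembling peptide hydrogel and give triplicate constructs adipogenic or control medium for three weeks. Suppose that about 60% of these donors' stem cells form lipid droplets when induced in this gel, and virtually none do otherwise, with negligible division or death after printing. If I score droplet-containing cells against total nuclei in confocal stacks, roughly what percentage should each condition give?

Collagenase digestion and centrifugation separate the floating mature adipocytes from a pellet called the stromal vascular fraction. That pellet contains your stem cells along with endothelial cells and blood-lineage cells, so the starting culture is mixed. Since you will divide by total nuclei, any of those other cells that reached the gel would lower the percentage.

Your culture method selects strongly against them, however. Red cells and lymphocytes don't attach and are removed with medium changes. Macrophages attach, but they divide little and tend to stay behind during trypsinisation. Endothelial cells compete poorly in DMEM/F12 with serum and no endothelial growth supplements. Meanwhile, the stromal cells expand roughly 27-fold over three 1:3 splits, on top of their growth in the first flask. By passage three, endothelial and blood-lineage cells should make up a few percent at most. Even 5% would only move your result from 60% to 57%, which is less than ordinary donor variation. To bring it down to 40%, they would have to be a third of the culture, which is implausible under these conditions.

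With negligible division or death after printing, the nuclei you count at three weeks represent the population you printed, so the fraction of responding cells carries straight through to the readout.

**Expect roughly 60% droplet-containing cells in adipogenic medium and close to 0% in control medium.** Individual donors will scatter around the induced figure, so average the triplicates within each donor and report the three donor means as your biological replicates.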